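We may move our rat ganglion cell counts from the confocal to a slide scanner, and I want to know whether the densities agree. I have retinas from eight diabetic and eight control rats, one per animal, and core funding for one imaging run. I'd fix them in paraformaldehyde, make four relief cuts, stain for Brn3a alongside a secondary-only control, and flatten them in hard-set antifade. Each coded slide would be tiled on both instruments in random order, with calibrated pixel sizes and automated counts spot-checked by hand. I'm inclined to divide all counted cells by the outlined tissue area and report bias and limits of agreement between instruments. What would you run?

Your comparison benefits from having both instruments see the same cells. Ganglion cell density falls considerably from centre to periphery, which would matter if you sampled a few fields, but tiling the whole retina removes that source of disagreement. Relief cuts and flattening alter the area, yet they alter it for both instruments, and calibrated pixels put the outlines on the same scale.

The scanner's main limitation is likely to be focus and contrast in thick tissue. If nuclei were stacked several deep or the label filled their processes, haze could merge them and lower the count. Brn3a, however, marks discrete nuclei lying mostly in one layer, so I expect them to resolve in a flattened retina. Some undercounting in crowded or uneven regions remains possible, but that is the performance you are trying to measure, and your hand checks should help distinguish it from a segmentation fault.

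Fluorescence is finite, and a long confocal scan could dim the slide for the scanner. Antifade limits that loss, while random order keeps bleaching or continued shrinkage of the mountant from consistently favouring either instrument. Diabetes may weaken Brn3a staining or raise vascular background. The secondary-only control helps with the background, and including diabetic retinas tests whether the scanner loses dim cells that the confocal detects.

Animals are your tightest constraint. Sixteen pairs should estimate the average bias reasonably well, but the limits of agreement will be loose, with each uncertain by nearly one standard deviation of the differences. Treating tiles as replicates would only disguise that.

I would run it as you describe, with one paired density per retina. Read the bias and limits against the smallest diabetic loss you need to detect, and move to the scanner if the disagreement is comfortably smaller and similar in both groups.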